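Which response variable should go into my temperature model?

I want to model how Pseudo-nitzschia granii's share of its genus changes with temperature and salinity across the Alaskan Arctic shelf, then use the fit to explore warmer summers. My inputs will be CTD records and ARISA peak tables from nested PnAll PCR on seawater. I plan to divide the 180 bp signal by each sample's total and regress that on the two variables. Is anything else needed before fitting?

Best answer: Those tables arise from sorting amplified DNA by length, so each total includes whatever the primers copied. In Alaskan waters that commonly includes Fragilariopsis oceanica at 190 bp. Counting it inflates richness and shrinks every Pseudo-nitzschia proportion. Its share tends to be larger in colder, saltier water, so your model could show P. granii gaining with warmth even if its share of the genus stayed constant.

Classify the peaks before fitting. Calibrate against sequenced products at 1 bp resolution and sequence the common peaks. The Alaskan Pseudo-nitzschia sizes are 142, 147, 150 and 151 (one species), 168, 178 and 180 bp. Record 190 as F. oceanica and leave the rest unassigned.

First try this response: 180 bp signal divided by summed confirmed Pseudo-nitzschia signal. Fit your original version too, and compare proportions and slopes. If they scarcely differ, the denominator isn't driving your conclusion.

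Some unassigned peaks may belong to the genus, so define the response as a share of confirmed species. Plot the F. oceanica and unassigned shares of total signal beside it, and finish this comparison before projecting warmer summers.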